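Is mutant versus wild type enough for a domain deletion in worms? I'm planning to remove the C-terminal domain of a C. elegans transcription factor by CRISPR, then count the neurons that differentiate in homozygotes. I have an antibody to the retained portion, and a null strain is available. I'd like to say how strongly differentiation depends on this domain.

Deleting a domain can change how much protein a cell contains. Mouse Pax5 lacking CRD1 reaches two to three times its normal level in homozygous pro-B cells. Over a null, its level is nearer normal and development is worse, so homozygotes may undersell a domain. Whether your worm factor does this needs checking.

Stain stage-matched mutants and wild types together, subtracting background from non-expressing cells. With unchanged protein, your plan is fine. With a doubling or more, cross in the null, then measure protein and count neurons in Δ/−, Δ/Δ, +/− and +/+. Do that for smaller rises too, since you care about effect size.

Why does it happen? The rise may reflect lost self-repression, but that is unproven. Partial compensation by surplus protein is the likely reason homozygotes fare better. However, one copy might also provide too little at the onset of expression, which +/− cannot exclude for a weakened allele.

Neither uncertainty changes the procedure. If your mutant overexpresses, report both doses with their protein levels and rely on what holds at both.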